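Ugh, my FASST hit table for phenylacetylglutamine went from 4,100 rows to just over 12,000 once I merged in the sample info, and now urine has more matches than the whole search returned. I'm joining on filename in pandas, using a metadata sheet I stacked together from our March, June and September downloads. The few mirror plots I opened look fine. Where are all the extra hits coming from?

The extra rows almost certainly come from the merge. If your three downloads overlap, most files appear three times in the stacked sheet, and pandas returns a row for each copy. That fits 4,100 becoming just over 12,000, and the mirror plots would still look fine.

Check with meta["filename"].value_counts(), then inspect a few repeats. Counts of mostly three, within the same dataset, confirm it. Repeats across different datasets mean that generic names like QC_01.mzML are also attaching other studies' metadata to your hits.

To fix both, build a key in each table from the dataset accession plus file path, both available in the hit's USI, and format them identically. Drop metadata rows with missing keys, sort oldest download first, and run:

meta = meta.drop_duplicates("key", keep="last")

out = hits.merge(meta, on="key", how="left", validate="many_to_one", indicator=True)

Deduplicating on the key matters because annotations can change between downloads. You should get exactly your original row count back. Rows marked left_only either lack metadata, which is common, or have mismatched paths or extensions. If September is a complete export, you can simply use that alone with the same key.

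Separately, FASST scores simplified spectra, so the original 4,100 may include poor matches that a few mirror plots won't reveal. Before reporting counts, fetch each hit's raw spectrum by USI, recompute the cosine on unfiltered peaks and reapply your cutoff.

When you recount urine, count unique files, since one file can contribute several matching scans. It may well still come top, as you'd expect for phenylacetylglutamine.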